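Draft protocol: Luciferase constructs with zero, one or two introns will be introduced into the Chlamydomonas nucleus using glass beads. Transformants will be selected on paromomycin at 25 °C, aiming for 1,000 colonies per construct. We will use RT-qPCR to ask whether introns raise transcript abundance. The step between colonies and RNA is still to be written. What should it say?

Comments: The missing step samples a population in which only some members may be active. Any bulk reading is roughly the active fraction times its mean output, plus background. Once background is the larger term, even very different outputs give similar totals.

Here the active members are colonies that express luciferase, often a minority. An unscreened pool can show a clear activity gain with no clear mRNA gain, probably because the enzyme assay suffers less from background. You might then credit translation for a change in RNA abundance. This has limited support and isn't seen consistently across labs, so let a screen decide whether you need to enrich.

1. Pick 160 random colonies per construct into 200 µL TAP each, and grow them for three days.
2. Measure luciferase, subtract the parental signal, divide by chlorophyll fluorescence, and count positives.
3. If most express for every construct, ordinary pools may serve. If few do, expand and retest the top five each, enlarging all screens equally if any falls short.
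4. Pool equal cell numbers, prepare DNase-treated RNA, and check that mRNA tracks activity in those cultures.
5. Report enriched results as fold changes among top expressers, beside the fraction expressing and the unselected pool activity.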